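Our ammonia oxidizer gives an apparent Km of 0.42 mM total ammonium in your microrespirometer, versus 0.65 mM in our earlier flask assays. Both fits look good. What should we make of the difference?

Those values agree reasonably well. A 1.5-fold difference is common between methods for whole cells, and good fits only show that each dataset follows the curve. Check the spread between independent cultures before treating the gap as real.

If it holds up, look first at pH and temperature. The cells respond to free ammonia, so a pH just 0.2 units lower in the flasks, or a temperature about 6 °C cooler, would explain the whole difference. Flasks also acidify as oxidation proceeds. Convert both values to free ammonia using the measured conditions and see whether they converge.

The next candidate is depletion in the flasks. If the low concentrations fell appreciably before sampling, fitting against starting ammonium inflates Km. Refit using only early points, with less than 10% consumed. In the chamber, falling oxygen can cap the highest rates and lower the apparent Km, so use well-oxygenated parts of the trace and subtract endogenous respiration. Clumps in gently shaken flasks can also raise Km by slowing diffusion.

To settle it, split one culture and run both methods on the same day in the same buffer, checking that about 1.5 moles of oxygen are consumed per mole of nitrite formed. If you just need a working value, I'd use 0.42 mM, provided oxygen stayed ample, and report the method, pH and temperature with it.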